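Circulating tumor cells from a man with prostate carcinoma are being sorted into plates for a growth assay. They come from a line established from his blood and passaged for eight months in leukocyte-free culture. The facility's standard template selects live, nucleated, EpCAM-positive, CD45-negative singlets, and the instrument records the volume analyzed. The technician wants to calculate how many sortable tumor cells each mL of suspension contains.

Suppose volume V contains N live, single, EpCAM-positive tumor cells, of which a fraction f carries CD45. The template counts n = N(1 − f), so the concentration is n / [V(1 − f)].

In fresh patient blood, f is unknown and can be substantial, with leukocyte vesicles being one source of CD45. That fraction falls within days in culture, however, and these cells have divided for eight months without leukocytes to resupply them. Thus f is effectively zero, and the concentration reduces to n / V. The technician should use the standard template.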